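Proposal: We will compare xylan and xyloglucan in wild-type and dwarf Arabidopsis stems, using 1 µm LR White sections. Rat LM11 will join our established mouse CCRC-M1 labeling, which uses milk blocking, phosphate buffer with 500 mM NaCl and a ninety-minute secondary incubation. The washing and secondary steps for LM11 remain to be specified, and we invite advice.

Review: The easy course would be to give the new antibody an existing buffer, one ingredient of which is very concentrated. At such levels, a supporting ingredient's weak side effects can change the very thing being measured. Protein formulators meet this when a detergent added for solubility probably loosens a protein's fold, so that it melts well below its published temperature.

Here the ingredient to question is salt. Practical experience, so far from one laboratory, is that 500 mM NaCl can make LM and JIM antibodies label inconsistently, probably by weakening their grip on the glycan. Either genotype could then appear poorer in xylan than it is.

Please put LM11 on separate slides, and use 10 mM potassium phosphate, pH 7.2, with 100 mM NaCl for every wash and for diluting the anti-rat secondary. Treat both genotypes alike, and retain 500 mM for CCRC-M1. Should LM11 be faint while CCRC-M1 is bright, compare adjacent sections at both salt levels before blaming the secondary or the stems.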